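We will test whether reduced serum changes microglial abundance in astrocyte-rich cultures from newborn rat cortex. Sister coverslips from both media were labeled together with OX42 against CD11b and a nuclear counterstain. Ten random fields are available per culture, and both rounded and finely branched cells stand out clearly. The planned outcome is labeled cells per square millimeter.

Counting will proceed as planned. Totals from mixed cultures can fall short when the label is isolectin IB4, since ramified microglia may be lost against astrocytes. Here the label is CD11b, which reveals both rounded and ramified cells, so that concern does not apply. A blinded scorer will tally each nucleus within a CD11b-positive body and divide by the area examined. We will compare the two media within each preparation, treat independent preparations as replicates, and interpret a reproducible difference as a change in abundance.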